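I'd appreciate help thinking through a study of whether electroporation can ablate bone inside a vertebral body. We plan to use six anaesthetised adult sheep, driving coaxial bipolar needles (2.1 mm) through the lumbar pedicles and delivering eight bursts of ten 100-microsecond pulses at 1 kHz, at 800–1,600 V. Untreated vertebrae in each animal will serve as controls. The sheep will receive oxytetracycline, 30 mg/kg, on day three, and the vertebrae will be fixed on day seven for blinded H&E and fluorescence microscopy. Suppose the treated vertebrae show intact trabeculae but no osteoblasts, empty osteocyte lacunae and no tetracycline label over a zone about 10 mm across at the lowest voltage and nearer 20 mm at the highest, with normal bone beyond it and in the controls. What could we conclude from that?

The obvious reading is that the pulses killed bone cells within a defined volume while leaving the mineral framework standing. Empty lacunae indicate osteocyte death, missing osteoblasts indicate loss of the bone-forming surface, and absent tetracycline label shows that mineralization had stopped there around day three. Labelled bone beyond the zone confirms that the marker reached the vertebra.

What could undo this is injury from the needle itself, since untreated vertebrae do not control for insertion. Driving a 2.1 mm needle through cancellous bone does crush trabeculae and kill cells, but typically in a rim of roughly a millimetre or less around the track. Your smallest zone extends about 4 mm beyond the needle surface and your largest about 9 mm, through trabeculae that remain intact. More decisively, the same needle is used at every voltage, so insertion cannot explain why the diameter doubles as voltage rises. That growth is what you would expect as the lethal field reaches farther from the electrode. A needle-only vertebra would define the thin rim of mechanical damage, but would not change the interpretation.

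The straightforward reading holds. You could conclude that this pulse protocol ablates cells in living sheep vertebral bone over a voltage-dependent zone about 10–20 mm across, halting local bone formation while preserving trabecular architecture and the surrounding bone at seven days.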